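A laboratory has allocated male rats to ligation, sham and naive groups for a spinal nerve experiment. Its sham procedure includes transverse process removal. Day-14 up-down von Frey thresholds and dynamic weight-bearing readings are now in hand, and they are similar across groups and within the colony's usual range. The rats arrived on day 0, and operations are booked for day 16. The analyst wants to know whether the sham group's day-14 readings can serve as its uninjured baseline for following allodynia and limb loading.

A withdrawal threshold locates just one point on a curve relating force to response intensity. Two curves can share that point and separate at higher forces. This can happen two weeks after sham nerve exposure with bone removal, leaving a rat hyperalgesic despite a normal threshold. A measure of that separation follows in four steps.

First, a yes-or-no response saturates once the paw always withdraws, so intensity needs grades. No response, contraction alone, withdrawal, moving away, and licking or biting receive 0 through 4. Five applications per filament, at least five seconds apart, from about 0.008 to 100 g, give a mean S(F) at each force F.

Second, previously innocuous forces must be excluded. The lower limit is therefore the interpolated preoperative force at which S reaches 1.2.

Third, integrating max(S(F) − 1.2, 0) from that fixed limit to the strongest filament sums the response above threshold. Endpoint area minus preoperative area, floored at zero, measures its increase.

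Fourth, noise and flooring produce positive values even without injury. Shams must therefore be compared with naive rats, with signed changes inspected too. Recovery requires a confidence interval that excludes a meaningful excess.

Here, however, the readings were taken on day 14 and surgery is on day 16. The sham group has not yet had an operation, so there can be no residual surgical hyperalgesia behind its normal readings.

The analyst should use them as the baseline in the usual way. Record each paw's threshold and each rat's weight distribution, repeat the measurements under the same conditions after surgery, and compare the changes among groups.

Recovery would become a question only if the laboratory later wished to call its operated shams pain-free. Results on lingering sham hyperalgesia vary between labs, so that claim would need its own check, with full curves collected before and after surgery.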